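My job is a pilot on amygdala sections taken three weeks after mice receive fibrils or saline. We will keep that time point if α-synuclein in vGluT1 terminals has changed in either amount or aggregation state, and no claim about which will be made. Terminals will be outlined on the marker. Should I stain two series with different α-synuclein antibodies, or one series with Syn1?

One antibody, with aggregates in only one group, makes me pause. If assembly conceals a binding site, the signal drops even where the protein stays. Syn1 binds residues 91–99, beside the fibril core, and probably exaggerates depletion in seeded tissue. To claim depletion, I would need a C-terminal antibody to agree.

Masking may well happen in these sections, but can it change our decision? If staining falls because protein has left, we keep the time point. If it falls because protein has aggregated, we also keep it. Nor can masking conceal depletion, as both push the signal down.

I will run one Syn1 series, compare mean terminal intensity by animal, and record any fall as reduced Syn1 staining.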